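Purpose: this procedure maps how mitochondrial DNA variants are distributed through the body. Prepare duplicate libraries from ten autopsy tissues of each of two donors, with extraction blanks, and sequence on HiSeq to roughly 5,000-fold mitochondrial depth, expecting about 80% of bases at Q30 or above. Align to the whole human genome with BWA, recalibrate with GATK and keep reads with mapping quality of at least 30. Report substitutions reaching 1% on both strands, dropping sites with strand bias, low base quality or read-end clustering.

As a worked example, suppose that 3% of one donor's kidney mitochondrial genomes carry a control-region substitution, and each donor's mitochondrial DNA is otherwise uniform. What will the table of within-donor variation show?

At 5,000-fold depth, a 3% substitution gives about 150 supporting reads per library, or roughly 75 on each strand. The 1% threshold requires about 25 per strand, so the variant clears it comfortably.

Could sequencing or alignment error produce entries of similar size? A Q30 base is wrong once in a thousand calls, giving about five errors per site, divided among three alternative bases. Poorer bases add some, but remain well short of the threshold after filtering. Systematic errors usually favour one strand, low-quality bases or read ends, all of which are screened out, and whole-genome alignment with the mapping filter removes most reads from nuclear mitochondrial copies. An error driven by sequence context would also recur across tissues, whereas this signal will appear in both kidney libraries and none of that donor's others.

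The table should therefore contain one entry: the control-region substitution in that donor's kidney, at about 3% in each duplicate (roughly 2.5–3.5% from read sampling). It will be uncalled in the other nine tissues, and the second donor will show no within-donor variation.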